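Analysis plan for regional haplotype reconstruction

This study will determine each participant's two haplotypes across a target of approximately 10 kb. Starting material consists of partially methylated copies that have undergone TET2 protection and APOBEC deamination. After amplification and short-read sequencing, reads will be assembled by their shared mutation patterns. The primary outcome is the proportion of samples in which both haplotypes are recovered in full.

Scoring samples as unrecoverable after a standard PCR could blame the DNA for a failure caused by the nucleotide mix. Converted templates of this length can amplify poorly unless 5-methyl-dCTP is supplied again.

Post-conversion reactions will therefore contain 100 µM 5-methyl-dCTP, 100 µM dCTP and 200 µM each of dATP, dGTP and dTTP, with a compatible, uracil-reading long-range polymerase. Base pairing, and hence each pattern, is unchanged. As the supporting evidence is limited, parallel standard-dNTP reactions will be assessed for full-length yield, and the methylated fraction will be varied before any sample is declared failed.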